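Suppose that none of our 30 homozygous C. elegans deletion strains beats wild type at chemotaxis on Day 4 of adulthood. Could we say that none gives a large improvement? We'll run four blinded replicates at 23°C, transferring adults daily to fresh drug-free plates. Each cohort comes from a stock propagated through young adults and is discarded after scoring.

Best answer: Most people would worry about young progeny contaminating the assay, but daily transfers deal with that.

An empty result from testing old animals can also mislead when those same animals must breed, because real hits disappear through infertility. That is why pooled Day 4 screens should mate their sperm-depleted hermaphrodites to young males, after a day of FUdR at the start of adulthood, which can increase the offspring recovered.

Such losses require an aged parent, and your design has none. Every strain continues through its young stock, and gets scored whether or not the tested worms could reproduce. Go ahead as written. If your confidence intervals exclude a large gain, you can conclude that none of these deletions provides one under your conditions.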